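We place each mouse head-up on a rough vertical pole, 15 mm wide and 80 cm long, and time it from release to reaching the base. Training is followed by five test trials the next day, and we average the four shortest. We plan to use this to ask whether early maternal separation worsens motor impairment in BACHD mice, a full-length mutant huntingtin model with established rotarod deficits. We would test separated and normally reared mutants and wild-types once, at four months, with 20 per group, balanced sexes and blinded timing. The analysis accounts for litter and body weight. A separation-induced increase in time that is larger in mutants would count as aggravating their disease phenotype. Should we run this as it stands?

The inference requires a fair comparison between groups, a time that lengthens as motor function worsens, and no other reason for separation to slow mutants selectively. Blinding, balanced sexes and adjustment for litter and weight address the first requirement. The other two rest on the pole test's reputation as a motor assay.

A rotarod deficit does not establish slow pole descent. On the rotarod, losing grip worsens the score, whereas on a pole it can improve it. A competent mouse turns and climbs down, while an impaired one may skip the turn, slide or fall, and arrive sooner, although findings of faster times in impaired mice are mixed across labs. A rough surface reduces slipping but does not guarantee controlled descent over 80 cm, particularly in heavy BACHD mice. Averaging the four shortest trials preferentially retains such failures, and adjusting for weight cannot distinguish a slide from a climb. Real aggravation could therefore appear as no effect, or even improvement.

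A longer time is also ambiguous, because the clock includes hesitation at the top. Both maternal separation and the BACHD genotype can alter anxiety and motivation. Separated wild-types control for an effect shared by both genotypes, but extra freezing confined to separated mutants would produce exactly the proposed interaction without any loss of coordination. Twenty mice per group cannot remove either bias.

The study should therefore not run with total time as its deciding measure. Keep the groups and make two changes. First, score all five trials on video, separating hesitation, turning and descent, and counting slides, falls and failed turns as failures. Second, test the same mice on the rotarod, where the deficit is established, and use the weight-adjusted interaction between genotype and rearing on that task as the primary test of motor aggravation.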